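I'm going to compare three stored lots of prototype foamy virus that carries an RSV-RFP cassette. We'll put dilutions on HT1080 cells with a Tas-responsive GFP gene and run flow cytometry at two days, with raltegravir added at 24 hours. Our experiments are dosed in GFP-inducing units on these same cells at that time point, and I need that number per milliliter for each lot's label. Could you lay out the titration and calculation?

A standard titration counting green cells gives you exactly that number. Marker choice becomes an issue when you ask what share of infected cells is active, or predict green counts from red ones, since only about a tenth of RSV-marked cells turn on this indicator by day two. Your unit is defined by GFP itself, so the red count never enters the calculation.

1. Seed equal numbers of indicator cells in each well. Count a spare well at the time of infection to get the starting cell number.

2. Thaw an aliquot of each lot in the same way and prepare tenfold serial dilutions. Add a fixed volume of each to triplicate wells, leaving some wells uninfected.

3. Add raltegravir to 10 μM at 24 hours, as planned, to block further spread.

4. Harvest at 48 hours and prepare the cells according to your usual flow procedure. Gate on intact single cells, apply your normal compensation, and set the GFP boundary with the uninfected wells.

5. Acquire about 50,000 cells per well and count all green cells, whatever their RFP signal. At 1% green, that gives 500 events and a counting error of roughly 4.5%.

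6. Select wells with about 1% to 10% green cells, where multiple active infections of one cell are uncommon, and subtract the uninfected background.

7. Calculate titer as starting cells × green fraction × dilution factor ÷ inoculum volume in milliliters. For example, if 0.1 mL of a hundredfold dilution on 50,000 cells gave 2% green, the titer would be one million GFP-inducing units per milliliter.

Average the replicate wells and label each lot with its GFP-inducing units per milliliter, the cell line and the 48-hour readout. Dose your experiments directly from those values.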